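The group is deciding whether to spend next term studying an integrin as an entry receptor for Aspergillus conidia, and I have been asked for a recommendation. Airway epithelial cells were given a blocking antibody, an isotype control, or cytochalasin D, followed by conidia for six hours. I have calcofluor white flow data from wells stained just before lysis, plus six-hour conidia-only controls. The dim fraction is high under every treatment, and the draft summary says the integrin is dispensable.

My recommendation depends on whether dim conidia are really inside, and these files cannot tell me. Epithelial cells can suppress conidial metabolism without engulfment, and external conidia can then stain weakly. The conidia-only wells never experience this, so neither their gate nor a correction derived from them is reliable. If most dim conidia are outside, an antibody could block entry completely and barely move the readout. I need to measure position before judging the receptor.

First, I will label all conidia with calcofluor before exposure, using it only to find them. Serum also lowers staining, so I will keep it identical across treatments.

Next, I will repeat the antibody and isotype treatments, fixing wells at an early time and at six hours. I will label membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.

Then I will acquire confocal z-stacks covering the entire cell volume. One plane could make a conidium resting on top appear engulfed, so I will require complete enclosure in orthogonal views.

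For each condition, I will score 100–200 cell-associated conidia per well, with three wells in each of three independent experiments. Percent internalized is 100 × internal / (internal + surface-bound). Washing removes many conidia, so this is not a share of those added.

Macrophages will show that I can detect uptake, and should reach roughly 70% or more within an hour. Cytochalasin D can itself suppress conidial metabolism, so I will test it on conidia alone with FUN-1 before trusting it as a control. Metabolic inactivity would prove neither entry nor death.

Evidence for the size of the staining error is narrow, so I will check ours by running flow beside the stacks. For now, I will mark the receptor question as open. A reproducible fall in imaged uptake with the blocking antibody would justify pursuing it.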